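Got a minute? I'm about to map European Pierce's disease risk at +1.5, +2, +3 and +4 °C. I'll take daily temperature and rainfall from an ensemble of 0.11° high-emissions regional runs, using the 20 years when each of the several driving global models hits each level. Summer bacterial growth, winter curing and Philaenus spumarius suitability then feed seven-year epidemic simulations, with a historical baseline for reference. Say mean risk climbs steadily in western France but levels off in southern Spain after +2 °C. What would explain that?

I'll follow the warming through to the risk figure. It first passes through the climate models, so could their biases create the contrast? Sampling each at the same warming level removes much of the difference in sensitivity, though regional biases remain and could shift the plateau's onset. But Iberian summer heating and drying are broadly shared responses, so an ensemble is unlikely to invent the pattern.

Next, temperature becomes bacterial growth. Western France gains hours near the optimum, about 28 °C, while southern Spain increasingly loses summer hours to excessive heat, offsetting gains in spring and autumn. Then winter removes infections. France still has curing to lose, while lowland southern Spain has little left. Surviving infections need transmission, and Philaenus spumarius does poorly in hot, dry conditions. Finally, a bounded risk index could simply hit its ceiling, which I'd recognise from values near the maximum.

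I'd read the contrast as a real feature of the projected biology. France keeps gaining bacterial growth and winter survival while remaining suitable for the vector. In southern Spain those gains run out, and declining vector suitability probably cancels what remains. Mapping the three components separately will show their shares.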